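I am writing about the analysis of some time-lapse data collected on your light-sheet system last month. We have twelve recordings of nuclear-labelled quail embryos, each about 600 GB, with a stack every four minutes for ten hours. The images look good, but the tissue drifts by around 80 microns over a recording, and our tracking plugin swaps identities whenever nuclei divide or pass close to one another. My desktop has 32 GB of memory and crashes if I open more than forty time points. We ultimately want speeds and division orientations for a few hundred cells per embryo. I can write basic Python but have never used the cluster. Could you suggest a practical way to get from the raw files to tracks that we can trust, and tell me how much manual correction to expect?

I would convert the recordings to a chunked format, correct the drift, and track in Mastodon, a Fiji plugin that loads only the data you are viewing. Work out the procedure on about thirty time points from one embryo before processing all twelve.

- Convert to BigDataViewer HDF5 or N5 with a resolution pyramid, keeping the originals untouched. Crop to the region you need and bin twofold in xy if nuclei remain about eight pixels across. A fast external SSD helps considerably.
- Estimate drift by phase correlation between consecutive downsampled stacks, for example with scikit-image, loading two at a time. Save the shifts, because registering on the tissue also removes real collective movement. Speeds will then be relative to that tissue.
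- Try Mastodon's own detection and linking first, with a search radius just above the largest true step between frames. If touching nuclei merge, segment with StarDist 3D or Cellpose and import the positions. Ultrack is a good alternative if crowding still causes swaps.
- Use the cluster for conversion and segmentation, with one job per embryo and a GPU for the latter. Ask its support team for a template job script and space for 7.2 TB of raw data plus working copies.

To establish trust, follow twenty to thirty randomly chosen cells by hand and compare them with the automatic tracks. Even 99% correct links leave only about a fifth of 150-frame tracks error-free. Fortunately, speeds need only short, reliable segments, so cut tracks at doubtful encounters. Check every division you use by eye, and measure the axis between daughters in the first frame after separation, in microns and relative to the embryo's axis.

As a rough budget, allow two weeks for setup and one to three days of correction per embryo, or a week or more each if you need unbroken lineages. Timing the corrections on your pilot will give you a firmer figure.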